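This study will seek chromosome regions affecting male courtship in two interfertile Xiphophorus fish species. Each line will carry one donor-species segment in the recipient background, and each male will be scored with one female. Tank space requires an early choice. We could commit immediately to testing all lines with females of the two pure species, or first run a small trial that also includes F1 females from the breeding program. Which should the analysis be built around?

We will run the small trial first. In Drosophila hybrids, single-segment carriers can shift preference while still refusing donor females, and we need to check that risk in fish.

Segment-free males and several lines will meet all three female types. Appreciable donor courtship will keep the pure-species design, and courtship of neither donor nor F1 females will prompt a wider trial. If donors are refused but F1s sometimes courted, we will use F1 and recipient females. Because carriers may be less active overall, we will compare targets within each line and pursue reversals that survive multiple-test correction.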